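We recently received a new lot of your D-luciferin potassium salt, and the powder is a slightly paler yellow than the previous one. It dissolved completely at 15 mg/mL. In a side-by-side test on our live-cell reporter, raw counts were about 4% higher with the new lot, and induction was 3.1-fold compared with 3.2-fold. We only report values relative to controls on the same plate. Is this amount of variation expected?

Yes, that is normal, and you can go ahead with the new lot at your usual concentration. A 4% difference in raw counts is within ordinary pipetting and cell-number variation, and 3.1-fold and 3.2-fold induction are effectively the same. Because you normalize to controls on the same plate, a small difference in brightness cancels out, so no correction is needed.

The powder ranges from off-white to yellow, and its shade can vary with particle size and moisture. Complete dissolution and your side-by-side result are better guides to quality.

Just use one lot within each experiment and record the lot number. Keep the powder dry and dark at -20 °C, let the bottle reach room temperature before opening, and freeze the stock in single-use aliquots.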